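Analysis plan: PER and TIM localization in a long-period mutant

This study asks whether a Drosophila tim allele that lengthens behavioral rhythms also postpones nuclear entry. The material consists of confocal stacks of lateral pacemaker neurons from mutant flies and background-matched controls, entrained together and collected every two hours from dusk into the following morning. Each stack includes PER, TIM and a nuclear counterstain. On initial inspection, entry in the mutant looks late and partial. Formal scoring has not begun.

Compare the genotypes directly on onset and peak extent of entry. Score neurons blind as cytoplasmic, uniform or nuclear, and estimate differences with each brain as one replicate. Had these been S2 cells, late and partial entry would first require testing with and without added full-length importin α1, because a shortage in culture can mimic a delay and obscure variant effects. These measurements come from the pacemaker neurons themselves, and importin α1 supply does not appear to limit period in flies. A reproducible shift will therefore be reported as delayed entry associated with the allele.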